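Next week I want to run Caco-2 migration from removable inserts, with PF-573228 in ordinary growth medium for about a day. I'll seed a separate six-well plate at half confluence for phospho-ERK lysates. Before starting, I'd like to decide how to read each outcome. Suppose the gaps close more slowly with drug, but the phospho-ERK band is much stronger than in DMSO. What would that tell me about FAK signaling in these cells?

My lysates would come from subconfluent Caco-2 cells in serum, and that is where this drug is known to raise phospho-ERK. At 10 µM, the signal is up by one hour and about double after a day, when FAK-pY397 is down. A stronger band would give me no reason to assume a failed inhibitor.

It also wouldn't tell me what ERK does in the confluent sheets that are migrating. Labs disagree on the direction across systems, and I can't infer suppression from slow closure. I need lysates at the migration assay's own density, serum and dose. I'll take them at one hour and at the finish, each beside DMSO, and normalize pY397 and phospho-ERK to their total proteins.

If pY397 hasn't fallen, I must confirm inhibition first. If it has fallen and phospho-ERK is up, FAK is inhibited, although the rise might reflect either relieved feedback or another target. In that case I'll report the increase, and run a dose series and FAK knockdown before attributing it to FAK.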